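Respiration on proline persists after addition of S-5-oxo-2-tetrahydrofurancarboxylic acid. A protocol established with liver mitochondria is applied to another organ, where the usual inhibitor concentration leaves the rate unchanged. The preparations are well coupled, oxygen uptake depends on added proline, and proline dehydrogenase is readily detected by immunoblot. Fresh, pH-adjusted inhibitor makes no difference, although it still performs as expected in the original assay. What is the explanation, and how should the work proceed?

The likeliest explanation is that S-5-oxo's effect depends on the tissue. It is a fairly weak, reversible competitor of proline, and in mouse mitochondria 10 mM inhibits proline respiration in liver but can leave kidney essentially unchanged. Switch to L-tetrahydro-2-furoic acid (THFA), which works in both, and validate it in your organ at 2, 5 and 10 mM with proline held constant.

Why tissues differ is unknown. If proline dehydrogenase (PRODH) has spare capacity, partial inhibition may leave respiration unchanged. Poor entry into the matrix or hydrolysis of the lactone by the preparation is less likely.

If you need S-5-oxo, run these checks with liver alongside:

- Lower proline to 0.5 to 2 mM and titrate the inhibitor from 1 to 20 mM, adding it first. Inhibition that emerges at low proline supports competition. Check for nonspecific effects on succinate respiration.
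- Assay PRODH directly in disrupted mitochondria, detecting its product with o-aminobenzaldehyde. Use THFA as the positive control, since S-5-oxo can be weak in this assay even in liver. Inhibition here alone, at matched concentrations, points to restricted entry or spare capacity.
- If the enzyme still resists, incubate the inhibitor with the preparation and test the supernatant on liver respiration. Lost potency relative to a buffer incubation suggests breakdown.

If no selective dose of either works, preincubate with the irreversible inhibitor N-propargylglycine before adding proline. Persistent respiration with S-5-oxo alone is not evidence of a PRODH-independent pathway.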